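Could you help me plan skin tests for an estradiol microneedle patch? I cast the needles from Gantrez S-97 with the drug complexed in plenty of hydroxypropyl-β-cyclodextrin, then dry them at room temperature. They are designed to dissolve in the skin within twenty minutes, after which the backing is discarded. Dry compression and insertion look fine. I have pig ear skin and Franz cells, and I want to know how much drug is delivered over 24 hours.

A standard permeation experiment will answer this. Cyclodextrin raises a concern when a concentrated reservoir sits on crosslinked Gantrez/PEG needles that must be withdrawn whole, because their tips can remain in the skin. Your needles are meant to dissolve there, so that concern does not apply and you can keep your formulation.

1. Assay several unused arrays to establish the starting dose.
2. Choose a receiver fluid that maintains sink conditions for estradiol, and hold the skin surface at about 32 °C.
3. Apply each array with the same force. Remove the backing after twenty minutes and confirm dissolution under a microscope.
4. Sample the receiver at intervals over 24 hours, replacing the fluid and correcting for the drug withdrawn.
5. Assay the backing, surface swabs and extracted skin to complete the mass balance.

Use replicate skin from several animals. Plot cumulative permeation per unit area, and calculate the percentage permeated as 100 × cumulative drug reaching the receiver / starting dose. Report drug retained in the skin separately.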